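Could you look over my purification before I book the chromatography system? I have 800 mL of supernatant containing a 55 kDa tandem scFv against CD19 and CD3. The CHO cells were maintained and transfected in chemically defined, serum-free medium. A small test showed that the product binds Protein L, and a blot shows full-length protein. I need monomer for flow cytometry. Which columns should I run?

Protein L followed by size exclusion is the standard choice, and it suits your harvest. It can fall short with bovine plasma or serum, when IgG, albumin–product complexes and roughly 50 kDa kappa chains can accompany the product. That is when a Protein G pass to trap IgG earns its place. Your cells grew without serum, so those bovine proteins have no source, and you can skip that column.

Capture, wash, elute with acid and neutralize promptly. Then run Superdex 200 in PBS, check the fractions on a routine gel and pool the monomer.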